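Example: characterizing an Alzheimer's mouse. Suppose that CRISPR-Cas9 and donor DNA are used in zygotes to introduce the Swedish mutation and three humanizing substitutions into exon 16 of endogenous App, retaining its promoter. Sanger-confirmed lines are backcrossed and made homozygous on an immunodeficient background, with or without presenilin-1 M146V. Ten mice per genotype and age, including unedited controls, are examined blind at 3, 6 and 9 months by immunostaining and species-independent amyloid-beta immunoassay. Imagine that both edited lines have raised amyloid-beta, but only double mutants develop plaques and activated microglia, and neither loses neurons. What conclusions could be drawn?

Editing endogenous App keeps it under its own promoter, avoiding the artifacts of transgene overexpression. The Swedish mutation increases β-secretase cleavage, humanization makes the peptide more prone to aggregate, and presenilin-1 M146V shifts production toward Aβ42. Because the immunoassay recognizes mouse and human peptide, the rise over controls is not merely better detection.

An off-target edit is an unlikely explanation for the pathology. Backcrossing removes most unlinked changes, and the difference follows the presenilin genotype in the direction its biochemistry predicts.

We can conclude that the edited App allele raises amyloid-beta but is insufficient to produce plaques by nine months, whereas adding M146V produces plaques with accompanying microglial activation. All groups share the immunodeficient background, so it does not confound that comparison, and the microglial response evidently can occur without a fully functional immune system. Neither genotype causes detectable neuron loss over this period. The double mutant is thus a model of early amyloid deposition and the associated microglial response, without neurodegeneration at the ages examined.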